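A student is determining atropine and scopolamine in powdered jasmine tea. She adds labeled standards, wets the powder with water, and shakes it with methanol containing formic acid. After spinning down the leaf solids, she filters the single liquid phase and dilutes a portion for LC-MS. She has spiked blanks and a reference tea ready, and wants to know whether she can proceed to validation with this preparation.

Question 1: When does wetting tea put these alkaloids at risk of being lost?

Answer: The risk arises in citrate-buffered acetonitrile partitioning, where the charged bases probably remain in an aqueous layer that is discarded.

Question 2: Does her preparation offer that route of loss?

Answer: It does not. Her water and methanol form one phase, which dissolves the protonated alkaloids well and is the liquid she analyzes.

Question 3: What should she do next?

Answer: She should keep the water and validate as planned, with the ordinary recovery and matrix effect checks.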